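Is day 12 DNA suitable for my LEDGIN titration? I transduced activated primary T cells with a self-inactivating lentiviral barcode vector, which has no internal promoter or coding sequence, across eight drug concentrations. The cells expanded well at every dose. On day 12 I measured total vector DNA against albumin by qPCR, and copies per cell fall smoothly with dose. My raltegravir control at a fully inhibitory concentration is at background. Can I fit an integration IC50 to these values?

Yes, you can fit them as they are.

Late harvests become misleading in dividing primary T cells when proviruses express viral or reporter genes and the drug also silences them. Expressing cells appear to be outgrown, so untreated cultures lose copies per cell faster than treated ones. In that setting, you would measure integration by Alu-LTR qPCR around day 3 and repeat around day 7 to compare retention.

Your vector, however, has inactivated LTRs, no internal promoter and no coding sequence. The vehicle cells carry proviruses that are already silent, so the drug cannot give their treated counterparts an advantage by switching off expression. There is no reason to expect this kind of dose-dependent loss.

Twelve days of expansion also dilutes unintegrated DNA, and your raltegravir control indicates that little remains. Calculate copies per cell as 2 × vector copies/albumin copies, divide each value by the vehicle mean, and fit a four-parameter logistic curve against log concentration. Report the IC50 with its confidence interval and the harvest day. You do not need an additional early harvest.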